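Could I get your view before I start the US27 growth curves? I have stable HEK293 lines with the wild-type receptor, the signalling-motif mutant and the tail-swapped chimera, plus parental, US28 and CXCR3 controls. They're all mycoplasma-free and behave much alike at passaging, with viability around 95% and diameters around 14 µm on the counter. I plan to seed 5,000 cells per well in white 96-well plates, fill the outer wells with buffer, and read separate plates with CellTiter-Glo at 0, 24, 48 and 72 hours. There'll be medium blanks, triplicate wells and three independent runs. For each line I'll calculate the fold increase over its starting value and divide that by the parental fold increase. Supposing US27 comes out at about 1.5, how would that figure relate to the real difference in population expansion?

CellTiter-Glo responds to total ATP, which is cell number multiplied by ATP per cell, so the first thing to consider is whether a signalling receptor could raise the signal through size or metabolism alone. Your normalisation handles most of that. If US27 cells always held 30% more ATP, the factor would appear at both zero and 72 hours and cancel, as would a seeding difference. With no growth advantage, you would still get about 1.0.

To produce 1.5 without extra cells, ATP per cell would have to rise by 50% relative to parental during the assay. If size were responsible, that would mean going from 14 to about 16 µm in that line alone. These are stable lines with matching diameters and viability, and there is no induction step to switch on a new metabolic state after seeding. A modest drift is possible, but one that large is unlikely.

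The other consideration is crowding. At a rough doubling time of 24 hours, parental wells would reach 40,000 cells and US27 wells 60,000, where growth and signal may start to flatten. That would tend to shrink the difference somewhat, and your intermediate readings will show it if the log plot bends between 48 and 72 hours.

I would go ahead as planned and read 1.5 as approximately 1.5 times the parental expansion in viable cell number over that interval, for example twelvefold against eightfold. That amounts to about 0.6 extra doublings, so at 72 hours it would correspond to a doubling time of roughly 20 hours if parental is 24. It measures net expansion, including both division and survival, and your mutant, chimera and receptor controls will help you judge how specific it is to US27.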